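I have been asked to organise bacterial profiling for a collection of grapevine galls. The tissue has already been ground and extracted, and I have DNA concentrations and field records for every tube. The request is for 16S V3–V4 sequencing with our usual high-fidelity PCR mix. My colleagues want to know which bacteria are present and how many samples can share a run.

These extracts are mostly vine DNA, so ordinary primers would spend most of my reads on chloroplast.

First, I will align the primers against the host's chloroplast and mitochondrial small-subunit genes. Ending the reverse primer on a conserved bacterial base that differs in chloroplast can nearly abolish that product without blockers.

The crucial decision comes when ordering. I expect our proofreading mix to trim off that mismatch and amplify chloroplast again. I will therefore specify one phosphorothioate bond between the final two bases. Non-proofreading Taq is my alternative. Labs' results vary, and the editing evidence concerns other primers, but I won't gamble on an unexplained exception in galls.

Second, I will check database coverage, permitting no mismatches in the last five bases. I expect to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those matter, or our host lacks the mismatch, I need another approach.

Third, I will run a single PCR with adapter-bearing primers, then gel-purify. My starting point is 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute. Those are NEBNext conditions, so I must adapt them to my enzyme.

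Fourth, I will sequence a few representative extracts with standard and modified primers, counting bacterial, chloroplast and mitochondrial reads separately and verifying organelles against host references. Persistent chloroplast means rechecking the mismatch, protection and polymerase.

Finally, once suppression is confirmed, I can tentatively expect 30–90% bacterial reads, although that range rests on little evidence and sparsely colonised tissue may give less. The remainder will be largely mitochondrial, which a blocker could reduce. Samples per run are N = R × f / (D × s). With ten million usable pairs (R), a lowest pilot bacterial fraction of 0.3 (f), a target depth of 30,000 (D) and a pooling margin of 1.5 (s), I could load 66.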